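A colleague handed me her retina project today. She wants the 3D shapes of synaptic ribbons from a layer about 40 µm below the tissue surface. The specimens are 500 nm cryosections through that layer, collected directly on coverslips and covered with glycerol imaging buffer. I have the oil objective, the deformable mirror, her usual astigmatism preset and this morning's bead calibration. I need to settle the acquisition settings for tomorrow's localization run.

Height in these data comes from spot ellipticity, which fades when light crosses tens of micrometres of mismatched sample, because higher-order spherical aberration outlasts correction. In an intact retina I would therefore simulate how much extra astigmatism each depth needed. But these sections are half a micrometre thick and lie on the glass. The 40 µm only tells me where the ribbons used to be, and my imaging depth is almost zero. I'll correct the mirror as normal, load her preset, and assign z from this morning's beads.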